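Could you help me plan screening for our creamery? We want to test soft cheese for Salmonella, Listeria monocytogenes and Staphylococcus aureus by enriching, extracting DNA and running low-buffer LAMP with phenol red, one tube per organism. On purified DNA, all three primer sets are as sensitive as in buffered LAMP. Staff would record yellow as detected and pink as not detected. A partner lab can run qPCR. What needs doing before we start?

Your main job is to measure each target's detection limit in cheese. A primer set can amplify from an enriched food extract without clearly changing the dye, even when it performs well on purified DNA and the other targets read correctly. This is known for one Vibrio primer set with xylenol orange in spiked, autoclaved shrimp. For your cheese it is a risk, and checking takes a day or two, or longer with slow enrichments.

1. Spike replicate portions of target-free cheese with each organism at 1, 10, 100, 1,000 and 10,000 CFU per 2.5 g. Leave some unspiked.
2. Enrich and extract exactly as your staff will.
3. Test each extract by colour and by qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min). Compare the limits separately for each organism.
4. Wherever colour needs more bacteria, send that target's pink samples for the reference test. A 3% agarose gel can also reveal hidden product, but it can miss the lowest levels, and opening tubes risks contamination.
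5. To trace a shortfall, dilute target DNA near its limit in water and in target-free cheese extract, in triplicate with blanks. Run the pink tubes on a gel in a separate area. With clean blanks, a ladder means that the readout failed. If ladder and colour both vanish only in extract, you have inhibition, so dilute or clean the extract.
6. For a failed readout, try incubating for 90 min instead of 75. This is unproven, so recheck the limit and the negative controls. Tuning the dye on strong positives can leave the fault in place.

Let staff rely on colour only for targets that match the reference on both spiked and naturally contaminated cheese. Keep confirming negatives for any that fall short, and until validation is complete, confirm every pink result that would release a batch.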